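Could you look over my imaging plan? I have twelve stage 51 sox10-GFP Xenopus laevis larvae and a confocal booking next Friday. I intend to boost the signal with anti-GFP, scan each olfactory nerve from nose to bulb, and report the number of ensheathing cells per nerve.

Base your count on vimentin staining. Even boosted, sox10-GFP shows only a few round, largely superficial cells whose identity is unknown, so you would badly undercount.

Fix for one hour, slice horizontally at 300 µm, and incubate in vimentin antibody (1:250) for two nights at 4°C. Add a nuclear stain and count through the full depth. Expect roughly 300 fusiform putative ensheathing cells, and confirm in cross-sections that their processes surround axon bundles.

Labs have had mixed results, so compare both labels in your first few larvae.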